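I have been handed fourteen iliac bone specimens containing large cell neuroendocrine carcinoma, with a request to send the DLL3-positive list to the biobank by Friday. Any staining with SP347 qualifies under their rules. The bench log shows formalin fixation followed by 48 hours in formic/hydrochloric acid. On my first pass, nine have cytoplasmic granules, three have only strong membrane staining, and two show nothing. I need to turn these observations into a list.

The usual approach would be to send all twelve stained cases with a note that acid may underestimate expression, but that allows for error in only one direction. Two days in this mixture can also make negative cells stain at the membrane. A generous threshold offers no protection, because it lets those cells qualify.

I will confirm the treatment block by block and keep separate columns for membrane and cytoplasm. The nine with granules have the expected pattern and can go. The three with membrane staining alone will read "indeterminate, possible decalcification artefact", however convincing they look. I cannot call them negative, since real staining may have vanished, and I will flag possible loss in the two blanks.

Recuts would only repeat the problem, and my routine controls never met the acid. I will ask for undecalcified or validated, gently decalcified tumour from the same lesions.

The support for this is thin and comes from cell lines, so I cannot say these three are false. Running known negative material through our 48-hour schedule will test whether it creates staining.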